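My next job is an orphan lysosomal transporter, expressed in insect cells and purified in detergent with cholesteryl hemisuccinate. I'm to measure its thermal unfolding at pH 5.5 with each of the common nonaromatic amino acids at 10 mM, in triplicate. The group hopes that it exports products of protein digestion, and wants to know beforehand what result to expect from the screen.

I notice that we'll be reading function from stability, with only one protein in the instrument. A solute can make proteins harder to unfold without being anything they handle, and then it scores as a hit whether or not the hypothesis is right. Since we already hope for amino acids, a couple of weak positives would be easy to believe. We might stop searching with the real substrate still outside our library.

So I should warn the group that small glycine and alanine shifts may appear either way. At 10 mM, these can add around 0.5–1°C to detergent-purified mitochondrial carriers with unrelated substrates. With no known mechanism, I can't predict the size in a lysosomal protein at acidic pH, or promise any effect at all. Still, tight triplicates and silence from the larger amino acids wouldn't demonstrate recognition.

I'll request several transporters from the same family that carry unrelated substrates, and match their conditions to ours. Every hit goes onto all of them and the target at 10 and 50 mM, each referred to its own baseline. Only a shift that clearly exceeds theirs goes forward to a transport assay.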